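A cell biologist would naturally assume that a well with no visible organoid held no progenitor. Yet some mammary progenitors make clones too small to see, and replating the apparently empty wells reveals them. More generally, a requirement modelled on conspicuous examples undercounts one whole class, and only examining the rejects exposes it.

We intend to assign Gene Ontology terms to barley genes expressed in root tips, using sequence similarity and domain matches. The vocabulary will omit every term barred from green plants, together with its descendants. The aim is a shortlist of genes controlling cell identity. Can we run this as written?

This plan also rejects candidates unseen, so whatever departs from the rule's model will be lost. Ancestry stands in for visibility, and plant processes filed under animal-centred headings are the small clones. Epidermis development has been barred from plants, although its descendant, epidermal cell fate specification, is curated for root genes. Deleting the branch would strip wanted genes of that label.

Revise the vocabulary first. No replating is needed, because the independent evidence already exists. Gather experimentally supported terms from all green plants, add plant-only terms, and then add their ancestors. Inspect each clash with a constraint, keeping real plant processes even under a forbidden parent. Move predictions that fall outside this set to their most specific allowed ancestors along every path.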